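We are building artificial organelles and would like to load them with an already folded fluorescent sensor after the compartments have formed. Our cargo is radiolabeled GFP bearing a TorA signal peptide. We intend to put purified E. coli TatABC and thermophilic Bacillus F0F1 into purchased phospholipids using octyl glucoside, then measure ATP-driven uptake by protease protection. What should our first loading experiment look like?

Add MPIase to your parts list. E. coli Tat needs this membrane glycolipid, apparently to gather precursors before TatC inspects their signals. Purchased lipids cannot be trusted to provide it, so your present design would probably load nothing. Your detergent and ATPase can stay.

Prepare separate phospholipid liposomes holding 25% purified E. coli MPIase and 25% dioleoylglycerol. Add one part to four parts proteoliposomes, measured as phospholipid, for roughly 5% of each. Freeze, thaw and sonicate three times, then pass through a 0.4 µm filter.

Incubate with cargo, 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system for 45 minutes at 37°C. After proteinase K treatment, calculate protected cargo over input, adjusted for gel loading. Look for the full-length fusion, since your compartments have no leader peptidase.

Yields will probably be low. Evidence covers only two substrates from one laboratory, so test your sensor with and without MPIase, keeping dioleoylglycerol constant. Include no-Tat, protonophore and twin-lysine controls. Also digest in detergent, because GFP's folded core resists protease, and exclude any band that survives there.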